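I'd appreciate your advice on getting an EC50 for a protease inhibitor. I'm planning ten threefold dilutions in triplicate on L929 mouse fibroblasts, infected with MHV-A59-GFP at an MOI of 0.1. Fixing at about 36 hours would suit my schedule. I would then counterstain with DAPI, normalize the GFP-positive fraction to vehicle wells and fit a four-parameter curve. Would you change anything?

I would fix earlier and score syncytia as well. At your MOI, GFP positivity peaks at 20–24 hours and death then climbs fast. Some syncytia also show no GFP, so your fraction would count them as uninfected, including in the vehicle wells that anchor the curve. How many you would miss is hard to say without counting.

Confirm the peak by imaging GFP and Annexin V hourly over 48 hours, and fix near it. That isn't guaranteed to eliminate dark syncytia, so use DAPI by itself to count unusually compact nuclear clusters larger than 40 μm across. This count responds to antiviral treatment. Verify the outlines visually, and check for few hits without virus and a drop toward that level with 10 μM remdesivir.

Before fitting, compare nongreen clusters between infected and uninfected wells at matching density, ideally adding a viral antigen stain. If they are equally numerous, retune or score antigen instead. If they are scarce, fit your GFP fraction as planned. If they are abundant and specific to infection, plot syncytium count against dose alongside GFP area and cell number.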